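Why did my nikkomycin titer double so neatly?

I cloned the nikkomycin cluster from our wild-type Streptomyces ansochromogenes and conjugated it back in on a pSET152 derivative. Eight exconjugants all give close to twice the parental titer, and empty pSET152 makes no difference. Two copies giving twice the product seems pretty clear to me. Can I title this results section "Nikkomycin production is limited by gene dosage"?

Not yet, because pSET152 put your second copy at the ΦC31 site, in different surroundings from the first. A lone cluster moved there can sometimes produce as much as both together. Neither eight agreeing clones nor a tidy ratio rules that out, and the empty vector has no cluster to respond to the location.

You are missing one strain. Knock out the native cluster, ideally removing every gene your construct carries, and make sure nikkomycin is gone. Then integrate your construct. Check junctions and copy number in these and your existing clones, as secondary insertions happen. Run several independent clones of each kind in one fermentation with your controls.

Now see where the single-copy strain falls. If it sits with the empty vector, below the two-copy clones, keep your title. If it sits with the two-copy clones, relocation is sufficient, although both might be hitting a precursor ceiling. If it lands between them, both probably matter.

Position effects in native producers are thinly documented and inconsistent across labs, so only your own test will settle it. Meanwhile, use "An integrated second cluster raises nikkomycin titer" and mention both possible causes.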